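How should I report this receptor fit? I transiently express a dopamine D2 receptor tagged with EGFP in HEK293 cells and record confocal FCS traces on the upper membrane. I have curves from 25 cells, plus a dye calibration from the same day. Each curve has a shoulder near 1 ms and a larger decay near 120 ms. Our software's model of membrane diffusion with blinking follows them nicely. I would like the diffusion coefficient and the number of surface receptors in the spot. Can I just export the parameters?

Best answer: Check the 1 ms shoulder first, because it may be receptor moving inside the cell. Your focus is about 2 µm long and the membrane only about 10 nm thick, so you also see receptor on internal membranes, even with no free EGFP. Fitting that signal as blinking inflates the dark fraction and counts internal receptors as surface ones.

Refit with slow 2D diffusion plus fast 3D diffusion, multiplied by microsecond photophysics:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

N is the apparent particle number, T the dark fraction, f the fast amplitude fraction and G∞ the offset. Fix the axial-to-lateral ratio s from your calibration. Start τT at 5–10 µs and keep it well below τfast. Convert both diffusion times with D = w₀²/(4τD), where w₀ is the lateral focal radius. Expect roughly 0.1 µm²/s at the surface and 3–20 µm²/s inside.

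Before fitting everything, test a few cells.

1. Double the pinhole diameter, which is the most direct check. Diffusion times lengthen, while blinking times barely move. If the shoulder stays put, treat it as photophysics.
2. Replace the fast diffusion term with an exponential and compare weighted residuals. Adjusted R² can favor the wrong model.
3. Focus slightly into the cytoplasm. An internal pool raises f while both diffusion coefficients hold steady.
4. If you can, use a construct that accepts a membrane-impermeant dye. Most of f should disappear.
5. Blot cytosolic and membrane fractions for EGFP. Full-length receptor confined to membranes, without free tag, points to internal membranes as the source.

If the checks agree, report "fast intracellular diffusion." Vesicles are only an inferred carrier, and these speeds are high for them. The surface share of N is approximately 1 − f, provided both species are equally bright.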